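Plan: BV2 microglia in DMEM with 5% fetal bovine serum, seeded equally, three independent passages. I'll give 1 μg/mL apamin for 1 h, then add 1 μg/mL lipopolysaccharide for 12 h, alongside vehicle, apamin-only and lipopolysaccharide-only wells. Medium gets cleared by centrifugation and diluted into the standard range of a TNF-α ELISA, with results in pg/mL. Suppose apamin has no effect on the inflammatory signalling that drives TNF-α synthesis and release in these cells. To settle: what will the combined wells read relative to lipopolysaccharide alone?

TNF-α in the medium depends on output per cell and on how many cells are secreting. Output per cell is unchanged by assumption, so could apamin shift cell number? At 1 μg/mL it is roughly 0.5 μM, and it is a selective SK channel blocker that doesn't lyse membranes. Appreciable death or altered growth in 13 h is unlikely, and the wells were seeded equally. Lipopolysaccharide should drive TNF-α far above the low baseline in vehicle and apamin-only wells, with or without pretreatment. After correcting for dilution, the combined wells will read about the same pg/mL as lipopolysaccharide alone, a ratio near 1 within replicate scatter.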